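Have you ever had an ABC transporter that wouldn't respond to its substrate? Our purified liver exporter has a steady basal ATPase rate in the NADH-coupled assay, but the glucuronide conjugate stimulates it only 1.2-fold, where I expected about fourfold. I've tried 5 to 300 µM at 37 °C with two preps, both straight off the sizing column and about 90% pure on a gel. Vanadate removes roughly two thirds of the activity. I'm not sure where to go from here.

The likeliest cause is the detergent. ABC exporters often lose coupling in micelles, so I'd reconstitute into liposomes or nanodiscs, using liver lipids or a PC-rich mix with about 20% cholesterol. As a quick test, preincubate your current prep with 0.1 to 0.2 mg/mL detergent-solubilised lipid for 30 minutes and repeat the titration. Improvement points to lipid dependence, though no change doesn't exclude it.

Background is also diluting the effect. If the vanadate-resistant third is contaminating ATPase, your stimulation is really about 1.3-fold, so that explains only a little. Subtract it at each point, and use a catalytic glutamate-to-glutamine mutant to confirm that the rest belongs to your transporter.

The other possibility is that the basal rate is already stimulated by detergent or CHS, if present. A high turnover compared with published values would suggest this, and exchanging into GDN or digitonin may lower it. If you do use CHS, its succinate might also compete for the site that binds your glucuronide's carboxylate, which you can test with a prep made without CHS from solubilisation onward. Try a second known substrate too, since some are transported well with little stimulation, and spike in ADP to check that the coupling enzymes aren't capping your rate.

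If it stays flat in lipid, measure ATP-dependent glucuronide uptake in inside-out membrane vesicles, with AMP as the control. Good uptake there would clear the construct and give you a working assay.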